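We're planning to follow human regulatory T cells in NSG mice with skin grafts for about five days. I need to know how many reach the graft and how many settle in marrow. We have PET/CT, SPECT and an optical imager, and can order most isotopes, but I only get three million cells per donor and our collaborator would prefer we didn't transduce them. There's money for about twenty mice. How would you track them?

I would label them with ⁸⁹Zr-oxine and use PET/CT, finishing with tissue counting and flow cytometry. It needs no transduction, and the 78-hour half-life suits five days.

- Use three or four mice to pilot detectability, then about sixteen across eight donors. Allowing for losses and testing, each donor supplies two mice at one million cells each.
- Label for 15 to 20 minutes in protein-free PBS, aiming for 10 to 20 kBq retained per million cells. Check viability, retention and suppression first, since Tregs may tolerate less.
- Released zirconium binds bone and mimics marrow homing. To get it excreted, give deferoxamine, 50 mg/kg intramuscularly in alternating legs, 30 minutes before the cells and three times daily until the last scan, with animal approval. Iron depletion could affect Tregs or grafts, so pilot tolerability, include it in your cell checks, and leave one mouse per donor unchelated.
- Scan at about 4, 24, 72 and 120 hours, allowing 30 to 60 minutes each.
- At the endpoint, gamma count the graft, control skin, spleen, liver, flushed marrow and bone shafts against an injectate standard. Divide by decay-corrected activity per cell to estimate cell numbers.

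One percent reaching the graft is only 100 to 200 Bq, so your firmest numbers will come from the gamma counter. Some zirconium reaches bone despite chelation, which is why marrow must be counted separately. Confirm live cells in graft and marrow by human CD45 flow with counting beads, since the label also reports dead cells and misses proliferation.

If the pilot grafts are invisible on PET, switch to timed harvests with flow. Indium-111 oxine SPECT is a reasonable substitute if zirconium is unavailable, though less sensitive. Optical dyes will not quantify marrow.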